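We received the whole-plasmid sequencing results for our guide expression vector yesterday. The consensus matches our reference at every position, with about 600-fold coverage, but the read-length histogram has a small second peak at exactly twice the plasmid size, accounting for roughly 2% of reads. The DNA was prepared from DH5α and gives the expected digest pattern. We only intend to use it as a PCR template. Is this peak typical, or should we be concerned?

This peak is typical, and you can use the prep as it is. It is almost certainly a head-to-tail plasmid dimer, which turns up at low levels even in recA strains such as DH5α. A dimer has the same sequence and restriction fragments as the monomer, so it fits your consensus and digest and will give the same PCR product.

For the PCR:

1. Use about 0.1 to 1 ng of plasmid per 50 µL reaction, with a high-fidelity polymerase and around 25 cycles.
2. If you will clone the product, treat it with DpnI for an hour at 37 °C, since leftover template gives background colonies.

Should a future prep be mostly dimer, retransform from this one and pick a colony whose uncut plasmid runs as monomer.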